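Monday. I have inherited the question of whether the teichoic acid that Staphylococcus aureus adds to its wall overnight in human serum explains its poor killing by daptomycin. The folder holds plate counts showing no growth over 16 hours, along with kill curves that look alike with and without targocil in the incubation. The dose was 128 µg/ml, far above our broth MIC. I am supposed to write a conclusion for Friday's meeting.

I can't conclude anything yet. In serum, that dose of the export inhibitor can leave D-alanylated polymer elevated, whatever the MIC suggests. Inhibiting the first enzyme, TarO, can stop the rise, though support is limited to one strain background. I'll compare targocil with tarocin A1 (64 µg/ml) and tunicamycin (128 µg/ml), separately, checking that counts hold. From equal cell numbers, I'll quantify polymer on alcian blue native gels and assay D-alanine enzymatically. Kill curves become interpretable once (inhibitor − broth)/(serum − broth) is near zero for both measurements under both TarO drugs.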